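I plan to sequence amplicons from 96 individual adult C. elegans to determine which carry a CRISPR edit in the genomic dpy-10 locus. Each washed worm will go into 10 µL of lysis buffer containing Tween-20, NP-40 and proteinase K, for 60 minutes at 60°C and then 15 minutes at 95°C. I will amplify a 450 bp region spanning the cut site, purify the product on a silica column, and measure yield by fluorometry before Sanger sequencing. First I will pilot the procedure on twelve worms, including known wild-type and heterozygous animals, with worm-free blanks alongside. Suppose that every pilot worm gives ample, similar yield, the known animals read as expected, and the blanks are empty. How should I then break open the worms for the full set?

An adult worm has about a thousand somatic nuclei plus a larger germline, so each 10 µL lysate could hold several thousand copies of dpy-10. Even if only a tenth were released and I used only a fifth of the lysate, I would expect around a hundred templates in the PCR. That is enough to represent both alleles, and a 450 bp target asks little of DNA integrity.

The cuticle is the obvious reason to consider adding a freeze and thaw or mechanical disruption. But it is largely collagen, and an hour with proteinase K and detergent at 60°C should open it adequately. If it were seriously limiting, I would expect weak or missing products from some pilot animals, and there are none.

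Similar yields don't prove similar lysis, because PCR plateaus and can hide large differences in input. That would matter if input fell to a handful of molecules, when one allele could drop out by chance. The known heterozygotes reading correctly argue against that, and I need a genotype from each worm, so complete DNA recovery would buy me nothing.

Surviving proteinase K could destroy the polymerase, but ample product shows that the 95°C step is sufficient and that the detergents are tolerated. The empty blanks argue against contaminated reagents supplying that product. Residual bacteria could add DNA, but they offer no dpy-10 template, and the traces are the expected sequence.

Twelve successes can't guarantee 96 more, and a failure rate of a few percent could easily have gone unseen. Still, such failures would mostly appear as missing products or unreadable traces, so I would be unlikely to mistake them for wild type. The full set is just one plate, with the same volume and chemistry per worm, and I see nothing in the larger number that changes how each animal digests.

I am confident the piloted method is adequate. I'll put each washed worm into 10 µL of the same Tween-20, NP-40 and proteinase K buffer, incubate for 60 minutes at 60°C and then 15 minutes at 95°C, and go on to PCR.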